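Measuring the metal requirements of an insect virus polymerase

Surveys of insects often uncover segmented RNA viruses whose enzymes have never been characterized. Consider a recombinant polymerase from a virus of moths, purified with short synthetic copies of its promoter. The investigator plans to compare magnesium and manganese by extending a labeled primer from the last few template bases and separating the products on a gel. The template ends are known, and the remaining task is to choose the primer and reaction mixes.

It is tempting to maximize base pairing. A promoter-binding polymerase, however, may hold its template so firmly that only the terminal bases are accessible. Primer choice should follow the template's position in the protein, and should be settled before metals are compared.

First, identify the base at +1, the incoming-nucleotide site, in a pre-initiation structure, and note whether its downstream neighbor is sequestered. Place the primer's 3′ end opposite the +1 base. Lacking a structure, prepare primers that differ only in having two or three matches.

Second, and most importantly, challenge each primer with successive mixes. Omit the NTP matching the known or suspected +1 base, where the template permits extension without it. Then include it, and finally supply all four. A primer that reaches too far may work weakly at first and fail when that NTP is present, probably because the nucleotide wins the site. Success in a partial mix therefore validates nothing. Loss of the band calls for a shorter overlap.

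Third, run a reaction without primer and another with a dinucleotide complementary to the first two template bases, using labeled nucleotide for detection. An enzyme can bind an NTP without detectably initiating, so the former may be empty. Product from the dinucleotide shows that the enzyme is active.

Fourth, verify the register by withholding a nucleotide. Product length is primer length plus the last position copied, minus the overlap. An 11-mer with two matches, stalled after position 7, should yield 16 nucleotides. Misincorporation can give bands about two longer. In complete mixes, templates joining both promoter ends may yield two long products roughly ten nucleotides apart, possibly from stopping before or passing through the bound 5′ hook.

Support for the overlap effect is qualitative and limited to one enzyme, and competition has not been measured directly. Polymerases with deeper or sliding templates may accept both primers, which the second step will reveal. The argument does not apply to long, preannealed duplexes.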